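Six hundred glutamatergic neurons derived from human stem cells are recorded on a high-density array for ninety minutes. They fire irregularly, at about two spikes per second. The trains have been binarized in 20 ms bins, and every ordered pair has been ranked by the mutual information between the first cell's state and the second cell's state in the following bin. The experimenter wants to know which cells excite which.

The telling detail is that the ranking measures any dependence, whereas excitation predicts specifically an increase in firing.

Let the source fire in a bin with probability a, and the target in the next with probability b. Their joint probabilities must take the form

p11 = ab + d,
p10 = a(1 − b) − d,
p01 = (1 − a)b − d,
p00 = (1 − a)(1 − b) + d.

An excitatory synapse acting at this lag pushes d upward. Unconnected cells that tend to be active at different times have negative d, even when both are glutamatergic.

Expanding mutual information around independence gives, in nats,

MI ≈ d² / [2a(1 − a)b(1 − b)].

The square erases the distinction. Anticorrelated, mostly unconnected pairs can therefore outrank synapses. Transfer entropy conditions on the target's past but still rewards both directions.

To restore the distinction, note that d = p11·p00 − p10·p01. In counts, we therefore keep pairs satisfying n11·n00 > n10·n01. Plot MI against correlation to see how much of the tail fails. When much of it does, this filter supplies the largest gain, potentially several times as many connections at the same precision.

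The argument assumed the right lag, and at another lag a synapse can give negative d. If spikes are precisely timed and delays vary, first scan at roughly 1 ms resolution and evaluate the sign at each pair's cross-correlation peak.

Some cells also score highly with everyone. To remove this background, power-transform the retained scores to minimum skewness and regress them on the product of the source's outgoing and target's incoming means, leaving out the pair. Because residual spreads also differ, multiply the corresponding two residual standard deviations to get v, then divide each residual by sqrt(max(v, median v)).

The algebra does not guarantee synapses. Support comes from limited simulations, and adding the lag scan is untested, so check each step and choose the cutoff in a model of this culture with known wiring.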